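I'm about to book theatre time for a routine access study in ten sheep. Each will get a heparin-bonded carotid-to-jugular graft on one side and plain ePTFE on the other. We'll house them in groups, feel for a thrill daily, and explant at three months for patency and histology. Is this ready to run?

One thing holds me back: both main exits from a single organ receive a procedure that can constrict them. Losing one exit usually just diverts flow, whereas losing both raises pressure upstream.

In goats, bilateral grafts can narrow both jugulars in roughly four weeks and cause brain edema, with ePTFE no exception. Findings are mixed, and sheep may have different collaterals, so this is a suspicion to test. If it holds, you could lose animals that still have a thrill, and the survivors would flatter your patency.

I'd switch to one graft per sheep, preserve the opposite jugular, randomize material and side, and recalculate numbers. If pairing is essential, first take a few sheep beyond four weeks under agreed neurological endpoints, imaging both outflow veins weekly. Narrowing on both sides calls for prompt veterinary review and closer checks. Dullness, head swelling, blindness or seizures need emergency care.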